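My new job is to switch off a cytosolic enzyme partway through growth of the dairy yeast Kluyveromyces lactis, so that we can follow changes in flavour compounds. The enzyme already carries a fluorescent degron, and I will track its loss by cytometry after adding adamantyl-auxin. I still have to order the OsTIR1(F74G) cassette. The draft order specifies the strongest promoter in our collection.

Fluorescence falls when the receptor links tagged enzyme to a ubiquitin ligase and degradation outpaces synthesis. Once receptor is sufficient, more need not help. In budding yeast, very strong TDH3 expression can leave more target and cause more untreated loss than moderate ADH1 expression.

That optimum may not transfer to my species, so I will order weak and moderate versions too. After subtracting untagged background, I will compare treated signals with time zero, and untreated signals with a tagged, receptor-free control. I will choose the deepest depletion at sampling time with acceptable untreated loss.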